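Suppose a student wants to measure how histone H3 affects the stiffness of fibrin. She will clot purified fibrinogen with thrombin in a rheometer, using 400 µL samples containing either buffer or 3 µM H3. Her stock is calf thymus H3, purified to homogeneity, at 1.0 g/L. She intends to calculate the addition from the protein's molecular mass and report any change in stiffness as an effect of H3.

**1. When does the mass of a calf thymus histone reagent give a misleading H3 dose?**

It misleads when other histones make up much of that mass. The commercial arginine-rich fraction type VIII-S is such a case, consisting mostly of H4 and H2 variants with minor H3 by tryptic LC-MS/MS. Counting all of it as H3 exaggerates the dose, and its activity cannot simply be assigned to H3.

**2. Does that difficulty affect this student?**

It does not. Her protein comes from the same tissue, but it has been purified to homogeneity, so H4 and the H2 variants are absent. Its mass converts directly to H3 molarity, and a reproducible difference from matched buffer controls can be attributed to H3.

**3. How much stock should she add?**

H3 has a molecular mass of 15.3 kDa, so 3 µM is 3 × 15.3 = 45.9 mg/L. A 400 µL sample therefore needs about 18.4 µg. She should add 18.4 µL of stock, give the controls the same volume of its buffer, and report the treatment as 3 µM H3.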